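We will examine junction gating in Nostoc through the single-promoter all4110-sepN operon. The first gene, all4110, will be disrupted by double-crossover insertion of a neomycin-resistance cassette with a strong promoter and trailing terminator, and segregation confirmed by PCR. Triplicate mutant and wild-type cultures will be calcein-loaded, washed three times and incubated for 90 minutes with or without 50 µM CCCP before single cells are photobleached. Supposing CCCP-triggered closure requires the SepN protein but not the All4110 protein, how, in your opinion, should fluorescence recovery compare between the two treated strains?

Cassette insertion reports on a single gene only when its neighbours remain expressed. That holds for a gene transcribed alone, or for the last gene of an operon. Here all4110 comes first, and sepN depends on transcription passing through it from the only promoter. The trailing terminator will stop transcripts from both the native promoter and the cassette's own, while reversing the cassette would point its promoter away from sepN. The mutant should therefore lose SepN as well as All4110, even though PCR shows complete segregation and sepN itself is intact.

Leakage through the terminator could soften this effect if the strong promoter faces sepN. However, it would have to supply enough SepN to gate most junctions, since those left open would still pass calcein. With an efficient terminator, substantial depletion is more likely than rescue.

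After CCCP treatment, wild-type filaments should close their junctions and show little or no fluorescence recovery, whereas bleached mutant cells should continue to recover, much as they do without CCCP. Their baseline exchange may be slower than the wild type's, so each strain needs comparing with its own untreated control. The failure to close would reflect a polar effect on sepN and would wrongly suggest that All4110 is needed for gating. A markerless in-frame deletion of all4110, with sepN expression confirmed, should close like the wild type. Alternatively, supplying sepN alone to the insertion mutant should restore closure, while supplying all4110 alone should not.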